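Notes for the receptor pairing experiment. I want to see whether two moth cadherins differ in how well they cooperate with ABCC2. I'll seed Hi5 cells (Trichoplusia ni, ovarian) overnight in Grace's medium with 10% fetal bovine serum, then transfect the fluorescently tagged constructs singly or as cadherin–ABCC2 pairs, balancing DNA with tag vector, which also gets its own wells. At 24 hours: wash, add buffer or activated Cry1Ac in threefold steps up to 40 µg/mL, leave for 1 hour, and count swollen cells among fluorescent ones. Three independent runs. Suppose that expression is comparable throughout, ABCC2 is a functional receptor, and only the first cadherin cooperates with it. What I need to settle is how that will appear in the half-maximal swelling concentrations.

Your reference is ABCC2 plus tag vector. Since ABCC2 works alone and expression is comparable, cooperation should let less toxin swell the same fraction of fluorescent cells.

Hi5 cells could make some cadherin or ABCC2 of their own. To mislead you, these would have to cause swelling at the low doses where introduced ABCC2 acts, or supply so much cadherin activity that adding more achieved nothing. That is unlikely in this ovarian line, which responds poorly to Cry1Ac without added midgut receptors. The background is also shared by both pairs, and your vector-only wells will reveal any host response up to 40 µg/mL, roughly 600 nM.

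The dilution series could hide a shift if its lowest dose already swelled most cells. The cooperating pair may respond below 1 nM, so make sure the steps reach the bottom of its curve. About twelve concentrations would take you to roughly 0.2 ng/mL.

Expect the first cadherin plus ABCC2 to give the lowest half-maximal concentration, clearly below ABCC2 alone and below what their separate activities predict. The second cadherin plus ABCC2 should give about the same value as ABCC2 alone. Each cadherin alone will probably give a much higher value or never reach half-maximal swelling, in which case report it as above 40 µg/mL. Express cooperation as the EC50 for ABCC2 alone divided by that for the pair, which should be well above one for the first cadherin and near one for the second.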